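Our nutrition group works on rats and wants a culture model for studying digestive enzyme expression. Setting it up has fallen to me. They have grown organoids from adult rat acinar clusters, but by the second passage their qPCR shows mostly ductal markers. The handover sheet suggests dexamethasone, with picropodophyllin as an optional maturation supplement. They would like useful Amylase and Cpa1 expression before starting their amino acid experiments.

The sheet leaves out when each compound should stop, and that may matter most. I could easily read it as steroid throughout and picropodophyllin near the end. In duct-like mouse organoids, however, both are useful at the outset and counterproductive during maturation. Enzyme transcripts climb strongly once the drugs are gone. I cannot assume rats behave identically, so my first run has to check.

Before starting, I will reserve the youngest cultures and mix an EGF-free base. That means Advanced DMEM/F12 plus B-27, HEPES and GlutaMAX, with nicotinamide and N-acetylcysteine at 1 mM each. CHIR-99021 goes in at 4 µM, DAPT at 5 µM and CP-673451 at 0.25 µM. Tofacitinib, DMH1, IDE1 and JNK-IN-8 each go in at 2 µM.

On day 0, I will save baseline RNA and start 10 µM dexamethasone with 0.2 µM picropodophyllin, leaving some wells in base alone. Day 2 repeats those feeds.

On day 4, I will sample again and use Fkbp5, Tsc22d3 and Sgk1 to verify a glucocorticoid response. Then I will drain the treated wells fully and divide them four ways. My intended production condition gets neither drug from here on. The others get dexamethasone, picropodophyllin or both. Each receives another complete change of its assigned medium on day 6.

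On day 8, I will measure Amylase and Cpa1. Taking ΔCt as target minus reference Ct, the advantage of stopping a drug is 2^(ΔCt of add-back − ΔCt of pulse). An add-back ΔCt one cycle higher would mean withdrawal roughly doubles expression. I must not choose by Krt19 or Mki67, since both can look satisfactory while continued treatment suppresses the enzymes.

Before handing the model back, I will repeat this with separate rats and test amylase secretion after ceruletide. I will tell the group to expect partial recovery at best, and that the four-day window may need adjusting.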